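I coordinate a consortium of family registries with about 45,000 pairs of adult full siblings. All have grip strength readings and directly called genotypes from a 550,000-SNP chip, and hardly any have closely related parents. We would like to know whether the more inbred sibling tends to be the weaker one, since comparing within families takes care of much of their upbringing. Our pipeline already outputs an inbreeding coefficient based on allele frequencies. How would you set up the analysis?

Replace that coefficient with F_ROH: each sibling's kilobases in autosomal homozygous runs exceeding 1.5 Mb, divided by 3,000,000. Regress sibling differences in grip on differences in F_ROH, age and sex, expecting wide intervals.

The recessive alleles involved are probably mostly rare, and long runs capture them. Frequency-based F_UNI also reflects luck at common SNPs, which pairing doesn't cancel. It retains only about var(F_ROH)/var(F_UNI) of the slope, using within-family variances here, so outbred families lose the most. Not every group finds this, so include both differences in a second model and see which carries the effect.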